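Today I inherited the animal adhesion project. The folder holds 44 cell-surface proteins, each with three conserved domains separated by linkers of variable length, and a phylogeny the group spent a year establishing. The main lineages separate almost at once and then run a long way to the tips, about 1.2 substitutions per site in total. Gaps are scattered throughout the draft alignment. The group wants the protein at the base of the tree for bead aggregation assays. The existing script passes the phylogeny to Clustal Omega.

I need to change that script first. For a divergent, indel-rich family of this shape, giving Clustal Omega or PAGAN the right guide tree can improve most ancestors yet damage those near the root, and the root is all we want.

I'll start by confirming tree height, branching pattern, gap frequency and the target's position. At a height near 2 with 0.05 indels per substitution, or near 1 with 0.125, I wouldn't expect any aligner to deliver a usable root.

Assuming we are short of that, my primary alignment will be MAFFT E-INS-i, with `--genafpair --maxiterate 1000`, because we have several domains. L-INS-i would suit just one. Both tend to beat phylogeny-aware programs at the deepest nodes. My second alignment will come from PRANK, guided by our phylogeny, which helps that program throughout the tree. If the group insists on Clustal Omega, I'll let it build its own guide tree and save ours for shallower targets.

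I won't trim either alignment. Each gets marginal reconstruction and likelihood-based indel inference on our phylogeny, regardless of what guided the aligner.

Next I'll compare the roots and flag every disagreement. I'll be suspicious if one is much longer than the other or than the living proteins. Spreading homologous residues across columns seems worse than packing them too tightly, probably because surplus columns turn into invented residues. I have to measure the ancestors themselves, as alignment length won't predict their size.

If the choice is close, I'll simulate sequences on our tree with plausible indel rates, run both pipelines and align each inferred root to the true one. Accuracy is 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. I'll score the root alone, since averaging could conceal its failure. The rankings I'm relying on come from idealized simulations, and our proteins may behave differently.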